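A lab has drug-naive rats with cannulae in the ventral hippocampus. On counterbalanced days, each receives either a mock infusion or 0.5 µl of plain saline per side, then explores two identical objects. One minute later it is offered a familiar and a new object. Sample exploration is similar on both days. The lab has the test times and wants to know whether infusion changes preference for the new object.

The ordinary paired comparison is appropriate. Trouble arises when a GABA-A antagonist such as picrotoxin enters the ventral hippocampus, where even "subconvulsive" doses can trigger seizure signs and cut sampling, mimicking forgetting. That effect varies among labs and should be piloted whenever such a drug is introduced. These rats receive only saline, so that cause is absent.

To derive the score, suppose a rat explores for T seconds at test and gives a fraction q to the new object. Its times are N = qT and F = (1 − q)T. The difference, (2q − 1)T, grows with overall exploration, so divide by the total to obtain D = (N − F)/(N + F) = 2q − 1. Zero means indifference, and positive values mean a preference for novelty.

Calculate D for each session and subtract each rat's mock value from its saline value. Run a paired t-test and report the mean difference with its confidence interval. Confirm that mock sessions score above zero. The difference can then be read as the effect of infusion on preference.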